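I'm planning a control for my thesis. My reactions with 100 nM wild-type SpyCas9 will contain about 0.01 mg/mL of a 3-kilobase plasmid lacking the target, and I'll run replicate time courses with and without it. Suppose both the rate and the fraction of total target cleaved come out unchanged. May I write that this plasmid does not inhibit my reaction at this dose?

Background DNA can reduce either the speed or the extent of cleavage, and your control measures both. Trouble comes from reading rates alone or carrying a dose over to another DNA, since at high mass salmon sperm DNA can suppress yield far more than plasmid. Your claim covers just one plasmid at one low dose, which wild-type tolerates, although SpG and SpRY are slowed by it. You need no additional competitor or dilution series. Show the paired rates and yields, and write that 0.01 mg/mL of this plasmid does not inhibit your reaction.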